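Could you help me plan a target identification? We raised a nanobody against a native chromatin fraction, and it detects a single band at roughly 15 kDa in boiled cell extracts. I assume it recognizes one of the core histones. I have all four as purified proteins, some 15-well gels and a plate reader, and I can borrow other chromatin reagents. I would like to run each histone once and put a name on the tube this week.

Four single-histone lanes could all come up blank and persuade you to dismiss the right proteins. A nanobody can give your band yet bind only the H2A–H2B dimer, probably because overlapping partners reunite on the membrane as SDS leaves. Put the natural pairs on your very first gel.

1. Prepare assembled complexes if you can borrow them, or otherwise equimolar mixtures. Start at 0.5–1 µg per histone, adjusting to the histone staining in an extract load that gives signal. Use identical amounts alone and mixed.

2. Load ladder in lane 1, extract in 2, and H2A, H3, H2B and H4 in 3–6, so spillover cannot unite partners. Put H2A plus H2B in 8, H3 plus H4 in 9, and all four in 10. Lanes 13–15 take ladder, extract and all four. Fill spare wells with sample buffer.

3. Run and transfer exactly as before, because sharper separation could reduce the overlap. Stain with Ponceau and cut through lane 13. Probe lanes 1–12 with nanobody, and give the other piece only detection reagents.

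4. Read each mixture against its components. A histone that reacts alone is sufficient for binding. A positive pair with negative singles indicates partner dependence. If only the full mixture reacts, leave out each histone in turn.

5. Confirm a pair by overlay. Blot each member separately, incubate replicate strips with soluble partner or buffer, wash and probe. Only strips given the complementary partner should react.

6. Run an ELISA on singles, H2A–H2B dimers, H3–H4 tetramers and nucleosomes, coating serial dilutions from about 10 µg/mL. Include an irrelevant nanobody, and verify coating of negative subunits with conventional histone antibodies.

Turn to modifications, variants or other proteins if assembled complexes fail too. The evidence for this behavior rests on one nanobody, so let your controls decide. If confirmed, label the tube as partner-dependent, since you will not know whether it touches both histones.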